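A needle prick is enough to activate neurons in a mouse's amygdala. When pain-responsive cells are permanently tagged soon after a formalin injection, saline-injected controls therefore collect tags too, and the contrast suffers. Delaying the tagging lets the needle response fade.

In measurements of virus-like particles binding to engineered bacteria, particles without the target protein serve as blanks. They can stick unexpectedly well, probably through surface sugars, so capture is understated unless a competing sugar is added. Both weak results come from a control that generates the signal itself.

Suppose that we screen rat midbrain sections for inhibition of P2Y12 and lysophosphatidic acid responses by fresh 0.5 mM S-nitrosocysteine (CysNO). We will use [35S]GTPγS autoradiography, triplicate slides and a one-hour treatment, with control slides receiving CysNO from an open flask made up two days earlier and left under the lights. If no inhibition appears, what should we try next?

Examine the flask before raising the dose, since it occupies the position of the needle and the sticky blank. CysNO aged like this nearly abolishes receptor responses in these sections, so real inhibition by fresh donor cannot show against it. Decomposition products are probably responsible, but the species is unknown, and neither further waiting nor an additive is an established cure.

Aged stock must not be assumed inert. Rebuild the comparison as follows.

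1. Run untreated, pH-matched vehicle, fresh-donor and aged-donor sections, each with and without agonist. Express net responses relative to untreated sections.
2. Add muscarinic and adenosine A1 agonists. Fresh donor should enhance the first response and barely alter the second. Reject the aged control if all responses collapse.
3. Add 1 mM dithiothreitol during labelling to a parallel set. Fresh-donor effects should disappear.
4. Confirm the pattern with a second fresh donor, such as S-nitrosoglutathione.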